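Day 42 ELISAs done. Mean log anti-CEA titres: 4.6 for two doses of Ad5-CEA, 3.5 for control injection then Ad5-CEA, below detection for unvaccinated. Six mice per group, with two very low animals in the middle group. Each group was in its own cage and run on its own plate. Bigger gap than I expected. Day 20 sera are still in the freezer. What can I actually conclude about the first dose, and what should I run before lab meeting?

You can say that the two-dose group read about 13-fold higher, but not yet that the first dose caused it. Check what the control injection was. If it was empty or irrelevant Ad5, anti-vector immunity probably suppressed the later Ad5-CEA and inflated the gap. Results differ between labs, and antibodies occasionally rise instead, so check the direction in your own mice. If it was saline, a real priming benefit is plausible, and the two low mice may be poor injections. Either way, treatment is confounded with plate and cage.

Before lab meeting, I would do the following:

1. Rerun the day 42 sera with groups mixed across plates and a shared reference serum on each. This settles the plate question.
2. Include the day 20 sera. Assuming they predate the second injection, the two-dose group shows what one dose does in naive mice. If that clearly exceeds the middle group's day 42 titre at a similar interval after dosing, suspect suppression.
3. Test day 20 sera for anti-Ad5 antibodies, by neutralisation or, more quickly, ELISA on coated vector. High titres in the middle group, especially the two low mice, would support that explanation.
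4. Plot every animal, with medians. Keep the low two in, and show how much of the gap remains without them.

Present the result as preliminary. No rerun removes the cage confound, so the confirming experiment needs mixed cages and a saline-then-Ad5-CEA group as the main comparator. If your control was a vector, keep that group too, since the difference between the two measures the vector's own effect.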